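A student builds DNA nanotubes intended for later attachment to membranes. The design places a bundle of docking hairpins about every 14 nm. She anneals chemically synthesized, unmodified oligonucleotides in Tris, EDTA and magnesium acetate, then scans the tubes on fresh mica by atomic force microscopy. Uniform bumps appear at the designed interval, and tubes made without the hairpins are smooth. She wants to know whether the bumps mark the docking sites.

**Question 1. When would periodic bumps that disappear after a deletion be hard to assign?**

They are ambiguous when the deleted part could be carrying something. A membrane-binding protein made in E. coli can apparently retain host lipid through detergent lysis, salt washes and affinity columns. That lipid would repeat with its binding sites and disappear with them. Each construct then needs extraction and a direct lipid assay.

**Question 2. Does that concern apply to these tubes?**

It does not. The strands were chemically synthesized and annealed in a simple buffer, so they have met no cells, membranes or detergent. They also have no hydrophobic anchors. Their intended use on membranes gives them no lipid now, and a lipid extraction is unnecessary.

**Question 3. How should she finish the analysis?**

She should take height profiles along several tubes, compare the measured repeat with the design, and scan the hairpin-free control with the same settings. Rotating the scan direction provides the routine check for instrument artifacts. She can then assign the bumps to the hairpin bundles.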